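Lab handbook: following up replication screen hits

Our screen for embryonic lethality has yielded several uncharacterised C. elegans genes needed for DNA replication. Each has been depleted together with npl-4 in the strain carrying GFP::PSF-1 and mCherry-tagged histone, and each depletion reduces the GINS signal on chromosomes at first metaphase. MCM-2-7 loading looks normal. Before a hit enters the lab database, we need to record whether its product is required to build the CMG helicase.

1. Leave the metaphase result unclassified, because failed helicase activation can also remove mitotic CMG.
2. Repeat the depletion without npl-4 RNAi, filming the female pronucleus from the end of meiosis II. Either defect prolongs condensation, making bound GINS visible.
3. Compare chromosomal with nucleoplasmic GINS. To set thresholds, include untreated, cdc-45 RNAi (assembly-defective) and mcm-10 deletion (activation-delayed) embryos.
4. If decondensation is delayed and chromosomes lack GINS, record failed assembly, provided licensing and nuclear GINS are normal.
5. If GINS persists during the delay, suspect failed activation. Confirm that CDC-45 is present, since CMG requires both.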